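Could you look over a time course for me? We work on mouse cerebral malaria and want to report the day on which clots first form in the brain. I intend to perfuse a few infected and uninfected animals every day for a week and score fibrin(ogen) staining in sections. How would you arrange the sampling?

Early clots can be on the move. In Plasmodium chabaudi-infected IL-10 knockouts, live imaging reveals fleeting coagula on day 3, while perfused sections remain equivocal. Your model may differ, but allow for this, or you risk dating onset late. Even unperfused sections might miss such brief events.

Label fibrinogen fluorescently, anaesthetise the mice, and image the superficial cortex through thinned skull. Collect two-photon stacks at 4–6 sites and recordings of 15–45 minutes. Start before day 3, and report the first day that infected mice show an excess over uninfected controls.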